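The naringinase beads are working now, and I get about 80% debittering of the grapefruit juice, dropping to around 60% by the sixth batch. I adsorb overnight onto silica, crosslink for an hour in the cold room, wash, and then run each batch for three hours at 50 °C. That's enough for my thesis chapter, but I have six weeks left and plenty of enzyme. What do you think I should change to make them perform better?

I'd try running at 40 to 45 °C first. Six batches add up to 18 hours at 50 °C in acidic juice, so gradual inactivation is my best guess for the decline. Allow four or five hours per batch to make up for the slower rate.

Alongside that, I'd test these in order:

- Check for leaching, since an hour in the cold can be light crosslinking. Remove the beads partway through a batch and see whether naringin keeps falling. If it does and you use glutaraldehyde, compare 0.5, 3 and 10% in your cold step, or try 0.5% for two hours at room temperature. Bare silica has no amines, so the enzyme molecules must link to each other, which can take a high concentration in the cold. Naringinase may not tolerate the top end, so wash well and keep the lowest that stops leaching while preserving activity. Aminated silica is the fallback for covalent attachment.
- Reduce fouling by centrifuging the juice and washing the beads in pH 4 buffer between batches. If washing restores activity, pulp and pectin are the likely problem.
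- Try twice the enzyme loading, or more beads, to get beyond 80%. If the extra loading barely helps, diffusion or inhibition by juice sugars is probably limiting, and more beads is the better route.

Run small portions in parallel against your current method, using one frozen lot of juice, and measure an early time point, because final conversion hides activity loss. Spend two weeks screening, then take the best combination through ten batches in triplicate. That gives you a strong extra figure and leaves time to write.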